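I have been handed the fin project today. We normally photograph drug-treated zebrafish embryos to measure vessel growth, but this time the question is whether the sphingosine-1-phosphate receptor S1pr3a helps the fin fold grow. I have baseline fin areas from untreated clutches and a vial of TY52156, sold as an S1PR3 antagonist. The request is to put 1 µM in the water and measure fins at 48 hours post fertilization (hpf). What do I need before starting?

First I need to know what this drug blocks in fish, because its label describes mammals. In zebrafish, TY52156 at 100 µM acts selectively on S1pr1, so I could credit a small fin to the wrong receptor. Staying at 1 µM might do nothing, and I cannot assume it restores mammalian selectivity.

Swapping vials won't settle it. VPC23019 at 50 µM appears to block S1pr1, S1pr2, S1pr3a and S1pr5a, and I shouldn't expect 50 µM JTE013 even to rescue overexpression of its nominal target, S1pr2. These assignments rest on limited rescue evidence without binding data, so I will check them.

I'll find out which receptors the fin expresses, then inject each receptor's mRNA separately at the one-cell stage. I'll start with 150–300 pg for s1pr1, 20 pg for s1pr2, and 300 pg for s1pr3a or s1pr5a, adjusting until the defects are reproducible. Each group gets antagonist or vehicle from 5.5 to 24 hpf, and I'll compare the fractions affected.

I need a drug and dose that rescue only the s1pr3a group, followed by CRISPR confirmation of any fin effect. If nothing qualifies, I'll rely on the knockout.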